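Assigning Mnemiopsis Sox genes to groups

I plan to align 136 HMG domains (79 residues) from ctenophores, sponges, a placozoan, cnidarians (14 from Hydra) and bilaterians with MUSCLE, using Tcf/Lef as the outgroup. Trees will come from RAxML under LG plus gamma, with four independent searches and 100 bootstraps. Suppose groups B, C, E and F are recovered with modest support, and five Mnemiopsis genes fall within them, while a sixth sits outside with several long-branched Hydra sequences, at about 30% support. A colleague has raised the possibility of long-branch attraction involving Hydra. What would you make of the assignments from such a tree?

Let's start with what the tree responds to, which is the pattern of substitutions across just 79 positions, many nearly invariant. Shared ancestry produces matching residues, but fast-evolving sequences can also reach them independently. LG plus gamma allows for repeated substitutions and rate differences among sites, though imperfectly, so our colleague's concern is reasonable.

What would we see if the sixth gene had no special relationship to those Hydra genes? We would probably see just this, with long branches collecting outside the recognised groups at negligible support. Attraction is plausible there, but at 30% we would not claim a relationship anyway. Divergence could also have erased the signs of membership in a known group.

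Could Hydra have created the other five assignments? It would have to push those genes into groups that are also defined by bilaterian, sponge and other cnidarian sequences. Attraction mainly draws long branches towards each other or towards the outgroup, and the suspect sequences sit outside these groups. If the five placements were spurious, we would expect them to join that cluster or scatter among groups across bootstraps. Modest support is normal for such a short, ancient domain, and wandering Hydra branches may well be lowering it.

So we would accept the five as reasonable group assignments, report their modest support, and leave the sixth unclassified, without calling it a Hydra orthologue or a new group. Rerunning without the long Hydra branches is a cheap way to answer our colleague, and we would expect the five to stay put.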